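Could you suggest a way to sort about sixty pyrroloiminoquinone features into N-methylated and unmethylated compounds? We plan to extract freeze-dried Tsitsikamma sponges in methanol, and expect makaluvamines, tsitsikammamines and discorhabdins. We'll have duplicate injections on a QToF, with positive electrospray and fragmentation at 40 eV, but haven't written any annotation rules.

You'll be inferring structures from the way they break. That works only if each breakage has a single source, and unusual molecules may react by routes nobody intended. In DNA footprinting, chemistry meant to cut at guanine and adenine also cuts at the thymine substitute aminoallyl-dU, for unknown reasons, so its bands get the wrong letter.

Your tempting marker is loss of •CH₃ or CH₄, and it too has a second source. Pyrroloiminoquinones lacking any methyl can give both, apparently because the core rearranges. Sorting that way would overfill your methylated bin.

Since those losses can't establish N-methylation, build your rules on mass shifts within each class. Require an added CH₂ in the precursor formula and in core fragments. The protonated makaluvamine core goes from m/z 188.0818 to 202.0975, and the tsitsikammamine fragment from about 145.03 to 159.05. Discorhabdins have no established marker, so you'll need reference spectra. Try the rules on makaluvamines I and A, which should come out unmethylated and methylated respectively. Keep the labels putative, and leave features supported only by methyl loss unassigned.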